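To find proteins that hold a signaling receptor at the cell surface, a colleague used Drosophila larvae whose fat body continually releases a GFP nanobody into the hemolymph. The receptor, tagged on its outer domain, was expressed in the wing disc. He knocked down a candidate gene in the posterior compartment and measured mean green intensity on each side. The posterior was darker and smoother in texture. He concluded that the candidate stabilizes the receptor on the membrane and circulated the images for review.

Find out first whether the control compartment's light comes from membranes or vesicles. Sum its punctate and diffuse fluorescence separately, and compare the puncta with Rab7 and AP-2 to distinguish endosomes from surface clusters. With a directly tagged receptor, bleached membrane should refill laterally while isolated vesicles recover poorly.

This decides the interpretation because the disc has been bathed in nanobody throughout its growth. Receptors carry it inside, where fluorescence can build up in spite of acid and proteases. If that store dominates, darker and smoother tissue is just what reduced endocytosis would produce. The candidate might remove receptor from the surface, the reverse of his conclusion.

He should next score puncta density separately from intensity and compare the phenotype with AP-2 knockdown. The bright anterior shows that nanobody is still secreted, but a cytoplasmic red tag is needed to check expression and retention. Support for this explanation comes from one receptor in worm neurons, so he should test it in discs and examine an endogenously tagged receptor before claiming either role.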